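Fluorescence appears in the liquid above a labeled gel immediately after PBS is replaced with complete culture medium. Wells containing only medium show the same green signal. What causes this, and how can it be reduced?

This is autofluorescence from the medium, as your medium-only wells show. Riboflavin is the usual green source, with some contribution from serum.

- Switch to a low-fluorescence medium such as FluoroBrite DMEM with your usual supplements. Ordinary phenol red-free medium still contains riboflavin.
- Reduce serum if the cells tolerate it, or use HBSS with glucose for brief sessions.
- Use confocal sectioning to reject light from the overlying liquid.
- Subtract a blank of unlabeled gel in the same medium, imaged at identical settings, before calculating any ratios.

When switching, make two or three exchanges of about 30 minutes each, because the old medium also needs to diffuse out of the gel.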